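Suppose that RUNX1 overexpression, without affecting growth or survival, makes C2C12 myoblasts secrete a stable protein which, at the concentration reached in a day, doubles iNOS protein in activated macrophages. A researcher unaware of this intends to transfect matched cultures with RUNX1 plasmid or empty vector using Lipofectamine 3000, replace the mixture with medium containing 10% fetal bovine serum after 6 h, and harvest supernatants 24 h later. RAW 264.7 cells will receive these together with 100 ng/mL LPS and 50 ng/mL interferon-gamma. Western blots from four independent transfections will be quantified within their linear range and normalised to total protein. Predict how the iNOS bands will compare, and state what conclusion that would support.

Let's follow the protein from the myoblast to the blot. The plasmid enters, RUNX1 is expressed, and secretion begins. We discard the medium at 6 h, but little has been made by then, so the next 24 h captures nearly all the output. Growth and survival are unchanged, so cell numbers and nutrient depletion should match. The protein is stable, and serum limits its loss to plastic. RUNX1 itself stays behind in the cells.

What else travels with the supernatant? We might carry over lipid-DNA complexes, or interferons induced by transfection, and either could stimulate macrophages. But the medium change removes most complexes, and the empty-vector cultures get the same treatment. To erase a doubling, the control would need a substantial excess of these, which we have no reason to expect beside strong LPS and interferon-gamma stimulation.

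Could that stimulation leave no room for an increase? We are told that the protein doubles iNOS in already activated macrophages, so there is room. We would shrink the effect by diluting the supernatant heavily, but the plan describes no such step. Finally, iNOS stays inside the macrophages, enters the lysate and is measured in the linear range against total protein, which preserves the ratio.

We should therefore see an iNOS band at about 130 kDa in both groups, roughly twice as strong with RUNX1 supernatant. That supports the conclusion that RUNX1 overexpression changes what myoblasts release so as to enhance iNOS expression in activated macrophages, without cell contact. Showing that the mediator is a protein, and identifying it, would take further experiments.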